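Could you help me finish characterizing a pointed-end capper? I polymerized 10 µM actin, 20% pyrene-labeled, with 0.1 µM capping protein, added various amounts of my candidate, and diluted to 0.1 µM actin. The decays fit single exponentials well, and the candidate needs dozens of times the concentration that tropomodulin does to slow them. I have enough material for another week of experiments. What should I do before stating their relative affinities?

Spend the week on elongation. A capper that trails tropomodulin this badly at preventing loss can equal or surpass it at preventing growth, because its two midpoints may lie about two orders of magnitude apart.

First, prepare threefold dilutions of both proteins spanning about 1 nM to 10 µM. The low end is essential, since your present doses could all sit on the plateau.

Next, incubate each dilution with seeds made from 0.8 µM F-actin and 8 nM capping protein. Start growth with 2 µM monomeric actin (8% labeled) in polymerization buffer. Divide each initial slope by the candidate-free slope to get r, and fit r = 1 − A·c/(K + c) against concentration c. A gives the maximal fractional inhibition and K the apparent dissociation constant.

Check for nucleation at high doses, because fresh barbed ends could hide inhibition.

Finally, present both comparisons, calling your existing midpoint a half-maximal inhibitory concentration. If only the growth midpoint is low, you have a potent growth blocker that protects weakly against loss. Few proteins are known to behave this way, and claiming true affinity will take direct binding measurements.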